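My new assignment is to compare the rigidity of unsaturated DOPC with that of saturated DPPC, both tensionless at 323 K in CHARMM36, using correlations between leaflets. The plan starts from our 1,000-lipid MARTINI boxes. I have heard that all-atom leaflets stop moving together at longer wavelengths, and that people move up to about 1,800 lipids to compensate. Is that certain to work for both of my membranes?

No. I can rely on the shift in pure DPPC near this temperature: the decoupling wavevector qd is roughly 0.8 nm⁻¹ in CHARMM36 against 1.1 in MARTINI. Keeping the same usable modes takes nearly twice the lipids. But 1,800 is a starting size even for DPPC, and for DOPC a shift is something I should anticipate and measure.

Here is what each membrane needs.

1. I will run a CHARMM36 pilot in the existing box before paying for a bigger one.

2. I will Fourier transform the two leaflet surfaces and average over frames to get C(q) = Re⟨h₊(q)h₋(q)*⟩.

3. I will fit L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴] over q < 0.9qd, letting the bending modulus κ, tilt modulus κθ and qd vary together.

4. I will list q = (2π/L)√(i² + j²) for integers i and j, and count the distinct nonzero values under that limit. For N lipids of area a, the side is L = √(Na/2). DPPC at 0.63 nm² gives 17.7 nm, with magnitudes of 0.35, 0.50, 0.71 and 0.79 nm⁻¹. Only three lie below the expected limit of about 0.74, and three parameters need at least four. DOPC gets its own area and its own qd.

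5. I will refit separate time blocks and move the cutoff, since scraping together four points doesn't ensure a precise answer.

6. Where a box fails, I will enlarge it and see whether the errors drop. For DPPC at 1,800 lipids, I expect roughly 5–10% uncertainty after several hundred nanoseconds. Extra time may bring that toward 5%, although it adds no wavevectors. For DOPC, I will choose a side that puts at least four magnitudes under its own limit.

I'll request the two pilots now, pencil in 1,800 lipids for DPPC, and let the DOPC fit set the DOPC size.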